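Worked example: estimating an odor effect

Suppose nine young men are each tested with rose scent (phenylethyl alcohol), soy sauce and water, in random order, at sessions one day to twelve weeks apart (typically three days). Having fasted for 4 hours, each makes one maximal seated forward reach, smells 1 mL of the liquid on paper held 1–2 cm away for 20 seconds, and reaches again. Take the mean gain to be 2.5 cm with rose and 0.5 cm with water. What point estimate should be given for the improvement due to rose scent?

I start with what a before-and-after reach test relies on. It suits healthy people who can make a repeatable maximal effort, and a crossover adds the assumption that each treatment wears off before the next session. Young men fit the first requirement well. A second reach often goes a little further simply because the first loosened things up, but the water session contains the same two reaches, the same fast and the same paper under the nose, so its 0.5 cm accounts for that.

I then wonder whether one session could leak into the next. A 20-second sniff of phenylethyl alcohol delivers a tiny dose, and olfactory adaptation and arousal fade over minutes, whereas the shortest gap is a day. Practice could last longer, but two reaches per session are hardly flexibility training. Baseline reach might drift over twelve weeks, yet each gain is measured against that day's own baseline. To explain a 2 cm difference, earlier sessions would have to change the within-session gain by several centimetres, and the random order would also have to favour rose. Nine men may not be perfectly balanced for order, but I see no reason to expect an effect that large or to adjust in either direction.

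I also notice that the men can tell rose from water, so a pleasant smell might encourage more effort. That bears on how the scent works, and I wouldn't claim that it changes tissue flexibility or acts uniquely among odors. It doesn't alter the estimate of what smelling it does to reach compared with smelling water.

My point estimate is therefore 2.5 minus 0.5, or 2.0 cm of additional reach due to rose scent.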